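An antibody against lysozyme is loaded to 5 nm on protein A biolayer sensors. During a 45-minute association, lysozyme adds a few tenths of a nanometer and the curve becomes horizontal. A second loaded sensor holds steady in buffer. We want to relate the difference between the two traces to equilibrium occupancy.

Each sensor reports all retained material. Therefore,

difference = bound antigen signal − (sample antibody loss − reference antibody loss).

The bracket vanishes only when losses match, yet some antibodies leave protein A faster when carrying antigen. Differentiating shows that zero slope requires only that antigen gain equal excess antibody loss. Here, shedding 5% costs 0.25 nm, rivaling the entire response.

To separate the terms, follow the highest concentration for up to two hours. An antigen-specific decline outpacing the reference indicates release. Covalent coupling eliminates the bracket, so confirm occupancy that way.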